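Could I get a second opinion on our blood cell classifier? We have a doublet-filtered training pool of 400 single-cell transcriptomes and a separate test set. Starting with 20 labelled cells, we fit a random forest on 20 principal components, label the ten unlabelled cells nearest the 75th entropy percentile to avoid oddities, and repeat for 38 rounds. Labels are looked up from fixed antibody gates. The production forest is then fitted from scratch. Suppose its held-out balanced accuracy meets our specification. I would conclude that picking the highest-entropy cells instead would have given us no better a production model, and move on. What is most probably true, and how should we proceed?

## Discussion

Choosing cells at the 75th entropy percentile could plausibly avoid outliers, or it could miss the most informative boundary cells. Ordinarily, meeting a specification with one rule would tell you nothing about the other. But the counts matter here: 20 starting cells plus 38 rounds of ten makes 400, which is your entire pool.

Both rules therefore finish with exactly the same cells, including any oddities you meant to avoid. Could the order leave a trace? The labels come from fixed antibody gates, so there is no annotator drift. The production forest is fitted from scratch, so it inherits nothing from the intermediate models. The principal components will also be the same, whether computed on the pool at the outset or refitted on all 400 at the end. Row order and random seed can change individual trees, but that is ordinary fitting noise and favours neither rule.

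Errors in the gates or a small test set could affect how much you trust the reported accuracy, but they would affect both versions equally and so cannot overturn this comparison.

Your conclusion is therefore almost certainly correct, assuming the same final settings. It follows from the identical training sets and would hold even if the model missed the specification. It does not show that the two rules are equally efficient when only part of a pool is labelled, so avoid reporting it that way.

If the held-out accuracy meets your specification, accept the model and move on without running the highest-entropy comparison. For future rebuilds on this pool, you can simply look up all 400 labels and fit once.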